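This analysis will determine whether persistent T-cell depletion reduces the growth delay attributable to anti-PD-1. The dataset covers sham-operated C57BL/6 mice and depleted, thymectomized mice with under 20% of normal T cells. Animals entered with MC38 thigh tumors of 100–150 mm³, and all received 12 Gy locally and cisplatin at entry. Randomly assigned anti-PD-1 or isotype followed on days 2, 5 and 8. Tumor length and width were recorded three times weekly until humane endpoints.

The primary test will be the host × treatment × time interaction in a mixed model of log volume. Volume will equal length × width²/2, and the model will include all lower-order terms, with random intercepts and slopes for mice.

Such comparisons can mislead when anti-PD-1 is given alone, because residual T cells may control just-palpable tumors, while advanced tumors may resist in both hosts. Those designs call for a starting-size pilot and sometimes chemoradiotherapy. Here, every animal already had an established tumor and received chemoradiotherapy, so the standard analysis will proceed without redesign.

We will plot individual curves, inspect residuals, document removals, and estimate each host's antibody benefit with a 95% confidence interval. Because MC38 responses vary between laboratories and evidence for this regimen is limited, the analyst must verify that shams benefited. Given that benefit, an interaction showing a smaller effect in depleted mice will indicate impaired efficacy. Similar effects will be reported as no detected difference in this setting. Conclusions will cover blockade after chemoradiotherapy and will not be extended to immune aging.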